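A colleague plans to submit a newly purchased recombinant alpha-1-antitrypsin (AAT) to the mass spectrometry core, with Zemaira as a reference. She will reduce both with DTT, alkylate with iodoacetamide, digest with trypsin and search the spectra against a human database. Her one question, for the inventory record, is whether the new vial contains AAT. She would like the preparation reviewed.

The preparation is appropriate. Differences between these materials matter when making PBMC filtrates to lower LPS-induced IL-1β release, since native Zemaira is effective and recombinant AAT gives no detectable reduction. Free Cys232 is the probable, though unproven, reason, and reducing before alkylation would erase evidence of that residue's original state.

She is asking only which protein is in the vial. Peptide matches answer that regardless of whether the cysteine started out free. She should reduce, alkylate and digest as planned, and record the identification.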